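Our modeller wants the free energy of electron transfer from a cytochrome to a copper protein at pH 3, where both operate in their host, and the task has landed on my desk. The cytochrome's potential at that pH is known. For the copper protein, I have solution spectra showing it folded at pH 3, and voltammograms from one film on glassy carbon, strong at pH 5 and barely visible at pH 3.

ΔG = −nF(E(acceptor) − E(donor)) needs a trustworthy midpoint, and that remnant cannot provide one. Even at its native pH, a protein can be permanently inactivated on an electrode, possibly by deforming while adsorbed. I will take fresh films to successively lower pH values, return each to pH 5, and compare its final-to-initial peak area ratio with a control swapped only at pH 5. If the wave fails before pH 3, I must validate another surface or titrate in solution. Until then, the modeller gets no number for pH 3.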